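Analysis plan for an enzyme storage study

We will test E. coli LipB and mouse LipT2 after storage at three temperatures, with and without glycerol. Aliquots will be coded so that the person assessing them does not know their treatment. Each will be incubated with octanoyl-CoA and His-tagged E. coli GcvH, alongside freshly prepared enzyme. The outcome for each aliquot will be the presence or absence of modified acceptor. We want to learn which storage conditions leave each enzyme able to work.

All reactions will be quenched in SDS loading buffer and analyzed by 12% SDS-PAGE. With either enzyme and this donor, octanoylated tagged GcvH migrates visibly faster than the apo form. Excluding gels because the modification is only 126 Da would therefore add needless instrument work.

Every gel will carry labeled lanes of apo-GcvH, a no-enzyme control and a fresh-enzyme reaction. The assessor will be told in advance that product is the lower GcvH band. This instruction is essential, because someone expecting added mass to slow the protein could score active aliquots as dead. The lower band will not be classed as degradation, as the product is known from mass spectrometry to be intact protein carrying one octanoyl group.

An aliquot will be scored positive if it gives a GcvH band below the apo position that is absent from the no-enzyme control. It will be scored negative if only the apo band is present. These scores are qualitative and will not be converted to rates. Once the codes are broken, we will retain for each enzyme the storage conditions under which every aliquot gave the lower band.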